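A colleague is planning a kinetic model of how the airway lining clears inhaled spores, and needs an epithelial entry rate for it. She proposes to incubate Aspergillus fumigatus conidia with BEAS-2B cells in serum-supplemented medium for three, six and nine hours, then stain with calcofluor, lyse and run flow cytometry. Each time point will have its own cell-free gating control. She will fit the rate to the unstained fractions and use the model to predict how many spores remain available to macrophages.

The input measurement needs to change before any fitting begins. In this system, most conidia are already calcofluor-negative at three hours, when none are seen inside cells. At six to nine hours, most remain negative although only a small minority of cell-associated conidia have entered. Her model would thus make entry much too fast and leave too few spores for macrophages. Separate controls for each time offer no protection, because all of them lack epithelium.

She should prelabel conidia with calcofluor, fix the cocultures at each time, and outline the cells with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). In confocal z-stacks covering whole cells, only conidia within the boundary in three dimensions should count as having entered. Because washing carries off many spores, the result is a percentage of cell-associated conidia, and the model must define it that way too.

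Rescaling the flow values would not rescue them, as flow and imaging count different populations. I recommend fitting the entry rate to the imaging time course alone.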